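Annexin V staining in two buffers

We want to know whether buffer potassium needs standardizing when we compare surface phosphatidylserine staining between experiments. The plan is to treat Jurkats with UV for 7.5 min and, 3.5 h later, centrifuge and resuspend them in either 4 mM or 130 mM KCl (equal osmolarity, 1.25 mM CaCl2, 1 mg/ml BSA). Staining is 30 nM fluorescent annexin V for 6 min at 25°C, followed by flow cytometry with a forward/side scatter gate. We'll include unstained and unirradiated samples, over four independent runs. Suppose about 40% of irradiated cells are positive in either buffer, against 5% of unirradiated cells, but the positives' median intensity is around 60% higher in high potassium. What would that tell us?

If this experiment were to mislead despite clean controls, the likeliest blind spot would be membrane integrity. Unstained cells report autofluorescence and unirradiated cells report background in a mostly healthy population, but neither shows whether irradiated cells have become leaky. A scatter gate removes such cells imperfectly. They could trap labeled protein non-specifically or admit annexin to the inner leaflet, and either would be read as surface staining.

To explain the result, however, leaky cells would have to make up enough of the positives to move their median by 60%, and do so differently in the two buffers. At 3.5 hours after UV, most positive Jurkats should be in early apoptosis with intact membranes. Both aliquots come from the same culture, and six minutes in isosmotic potassium is unlikely to rupture many more. Cells that are already permeable have lost their ion gradients and have little reason to respond to the swap. Non-specific uptake at 30 nM probe, with BSA present and so short an incubation, should also be small beside calcium-dependent binding. A viability dye could confirm this, but the explanation is a poor fit.

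A second possibility is that potassium drives additional apoptosis during staining. The time is too short for much of that, and the unchanged positive fractions argue against it. A more plausible mechanism is that depolarization favors annexin binding to phosphatidylserine already exposed, which can show up at 1.25 mM calcium, where binding need not be saturated. The comparison does not by itself prove that mechanism.

The result would mean that the buffer changes how much annexin each positive cell binds, without changing how many cells score positive. Potassium should be standardized, along with calcium, whenever intensities are compared between experiments, and the brighter signal should not be read as more apoptosis. Percent positive is robust across these two buffers.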